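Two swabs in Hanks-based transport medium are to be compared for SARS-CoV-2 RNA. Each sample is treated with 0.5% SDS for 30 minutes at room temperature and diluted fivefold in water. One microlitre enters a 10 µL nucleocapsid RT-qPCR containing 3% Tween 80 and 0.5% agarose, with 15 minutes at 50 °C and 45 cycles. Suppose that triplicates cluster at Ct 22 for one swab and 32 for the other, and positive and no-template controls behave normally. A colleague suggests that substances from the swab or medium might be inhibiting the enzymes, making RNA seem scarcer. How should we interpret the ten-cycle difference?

Ten cycles corresponds to about a thousandfold difference at ideal efficiency, or roughly 600-fold at 90%, so I need to ask whether inhibition could be that large in just one sample.

I'll take the reagents first. Fivefold dilution followed by tenfold dilution leaves 0.01% SDS, against a 300-fold excess by weight of Tween 80, which should sequester it in mixed micelles. The medium is also diluted fiftyfold, leaving roughly 3 mM sodium chloride and a few hundredths of a millimolar calcium. Those amounts are negligible, and the medium, detergents and agarose are common to both reactions anyway.

Mucus or blood could differ between swabs, and a clean positive control wouldn't reveal that. But each reaction receives only 0.2 µL of the original sample. To explain the gap, that trace would have to block about 99.9% of reverse transcription, or cut amplification from twofold to about 1.6-fold per cycle. I'd expect such severe inhibition to give shallow curves or erratic replicates, and these triplicates cluster. A shift of a cycle or so is believable, but ten is very unlikely. If the weaker sample were visibly bloody or viscous, I'd check it with an RNA spike.

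I would interpret the gap as real: both swabs are positive, and the Ct 22 sample contains on the order of a thousand times more nucleocapsid RNA. That describes what the swabs collected, which need not be the same ratio as infectious virus in the patients.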